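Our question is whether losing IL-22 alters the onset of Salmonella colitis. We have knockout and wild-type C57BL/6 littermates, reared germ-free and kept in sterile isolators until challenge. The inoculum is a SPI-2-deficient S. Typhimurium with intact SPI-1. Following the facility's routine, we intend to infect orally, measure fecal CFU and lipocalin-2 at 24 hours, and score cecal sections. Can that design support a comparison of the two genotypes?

The usual approach is to count on SPI-1 for early colitis and attribute differences in inflammation to the host. Its flaw appears in specific-pathogen-free mice given streptomycin, where a SPI-2 mutant can grow abundantly yet cause little disease on day one. There, 20 mg oral ampicillin given 24 hours before an already resistant strain is more reliable.

To see whether that matters here, trace the measurements to their sources. Fecal CFU records growth in the lumen, which requires relief from competitors. Lipocalin-2 records the host's reaction, driven early on by SPI-1-dependent invasion. Either antibiotic makes room for growth, but each leaves a different community, and those survivors influence whether inflammation follows. The choice of drug thus acts through the microbiota.

These mice are germ-free. They have no competitors to clear and no survivors to differ, so ampicillin offers no advantage. The routine design stands.

1. Confirm germ-free status from the isolator's sterility checks, as for any gnotobiotic experiment.
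2. Match the littermate groups for age and sex.
3. Take baseline feces and check that lipocalin-2 is low in both genotypes, so that a later rise can be assigned to infection.
4. Infect all animals orally from one preparation, at the facility's approved dose. No antibiotic pretreatment is needed.
5. Monitor the mice closely, since germ-free animals are highly susceptible.
6. At 24 hours, plate weighed feces, assay lipocalin-2 and score the cecal sections blind. Values above about 200 ng/g indicate inflammation.
7. Compare log-transformed lipocalin-2 between genotypes, alongside bacterial loads and histology.

If loads are similar and the two measures of inflammation shift together, read the difference as an effect of genotype under germ-free conditions. If both groups are equally inflamed, report that no effect was detected, with its confidence interval.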